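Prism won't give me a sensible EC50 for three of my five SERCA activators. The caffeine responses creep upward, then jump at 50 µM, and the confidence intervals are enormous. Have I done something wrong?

Probably not. Your curves have no upper plateau, so Prism can't determine the maximum or the concentration giving half of it. The compounds may simply be weak, but a jump at 50 µM also raises the possibility of precipitation, fluorescence interference or cell stress.

I'd work through it in this order:

1. Inspect the raw 50 µM traces. A raised baseline suggests compound fluorescence or calcium leak, while a lowered one can inflate ΔF/F0. A much longer half-decay than vehicle suggests slowed calcium clearance, which may also inflate the peak. Check that DMSO is matched across doses and that the top dose isn't always in edge wells.

2. Look for crystals and rounded cells under the microscope, and read each compound in buffer without cells. Exclude the top dose only if you find a reason, and record it.

3. If those checks are clean, repeat with closer spacing, such as 10, 15, 22, 33, 50 and 75 µM, solubility permitting, plus a few low doses. A reproducible, graded rise is more convincing than one high point.

4. Normalize to vehicle as 100%, and fix Bottom there. Use your reference activator just to confirm that the assay responds, especially if it's CDN1163, which can itself slow clearance in HL-1 cells. Only fix Top if you have evidence for the compounds' maximum.

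If there is still no plateau, report "EC50 not determined" with the percentage of vehicle response at the highest clean concentration shared by all five. That is enough to rank them and choose which to confirm in a SERCA ATPase assay.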